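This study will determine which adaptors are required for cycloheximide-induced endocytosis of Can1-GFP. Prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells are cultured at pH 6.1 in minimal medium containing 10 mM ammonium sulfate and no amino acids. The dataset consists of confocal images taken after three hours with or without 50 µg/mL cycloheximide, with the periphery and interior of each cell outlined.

The standard analysis treats continued internalisation in a mutant as evidence against the deleted adaptor. This can mislead when cycloheximide is applied on proline, where Art1 and Bul1/2 are all bypassed. These cultures use ammonium and contain no Can1 substrates to engage Art1, so the standard analysis will be used unchanged.

We will calculate mean peripheral intensity divided by mean interior intensity for every cell, then compare treated and untreated samples within each genotype. Adaptors will be reported as required in this medium if their loss removes the decrease seen in wild type.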